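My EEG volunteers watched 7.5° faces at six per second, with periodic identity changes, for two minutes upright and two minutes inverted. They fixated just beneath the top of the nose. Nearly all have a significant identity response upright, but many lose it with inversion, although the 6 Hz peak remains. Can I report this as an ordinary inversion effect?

The identity response depends on face height, weakening sharply near 3° and becoming about as detectable as it gets from 6.7° upward. With tiny faces, many people would hover around threshold in either orientation. Yours are 7.5° tall and upright detection is healthy, so size is no concern here.

Go ahead with the usual comparison. Sum baseline-corrected occipitotemporal amplitudes over the same oddball harmonics in both orientations, excluding multiples of 6 Hz, and run a paired test. If upright amplitudes are reliably larger, report an inversion effect.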